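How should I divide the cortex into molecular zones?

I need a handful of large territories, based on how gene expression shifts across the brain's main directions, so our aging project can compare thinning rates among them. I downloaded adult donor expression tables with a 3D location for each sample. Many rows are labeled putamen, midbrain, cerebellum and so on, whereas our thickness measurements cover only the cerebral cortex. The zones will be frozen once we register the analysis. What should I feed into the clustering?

Best answer: Feed it cortical scores from a model trained on all those rows. Your borders will inherit any error in the gradients, and deleting the putamen, midbrain and cerebellum throws away strong positional contrasts that help orient them. Gradients learned within the more homogeneous cortex can turn out quite different.

Remove donor effects without equalizing the structures. Use partial least squares (PLS) to predict standardized |x|, y and z from expression, picking the number of components by repeated tenfold cross-validation and checking it on withheld donors. Three is typical. Refit on the full table and save each sample's scores.

Now set the noncortical rows aside. Spread the remaining scores over the surface with distance weights, average by parcel, standardize, and cluster, for example with k-means.

Training this way can give a closer match to lobes and myelination, but the evidence is limited and does not cover thinning. Before freezing anything, build zones from cortex-only PLS and from bare coordinates too. Compare their donor stability and agreement with an independent myelin map, keeping the thinning data unseen.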